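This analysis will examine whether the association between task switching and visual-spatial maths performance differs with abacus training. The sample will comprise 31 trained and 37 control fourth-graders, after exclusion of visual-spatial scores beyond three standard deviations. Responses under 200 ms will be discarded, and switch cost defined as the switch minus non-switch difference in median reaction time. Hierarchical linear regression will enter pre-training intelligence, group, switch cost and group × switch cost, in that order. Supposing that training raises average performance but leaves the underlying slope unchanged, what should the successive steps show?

Each step will be judged by the variance it explains beyond the preceding ones. If training raises performance without altering the slope, the groups will lie on parallel lines relating visual-spatial score to switch cost, with the trained line higher. The group term captures their separation, the switch cost term captures their common slope, and the interaction captures any departure from parallel.

With 68 children, it is reasonable to ask whether one unusual child could tilt a line enough to create an interaction. That would generally require both an extreme switch cost and a score far from the fitted line. The most extreme visual-spatial scores will already have been excluded, anticipatory responses will have been discarded, and medians prevent a few very slow trials from inflating a child's switch cost. A child could still have an unusual median, but nothing in the design makes the required combination likely or concentrates it in one group. The remaining influence of individuals is ordinary sampling noise and does not alter the prediction.

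At step 1, intelligence should explain some variance, given its usual positive relationship with visual-spatial maths. At step 2, group should increase R², with a coefficient favouring trained children, and is likely to reach significance if the benefit is moderate to large. At step 3, switch cost should add variance to the extent that the two abilities are related after adjustment for intelligence and group. Its coefficient will be negative if more efficient switchers score higher, although an unchanged slope need not be a steep one.

At step 4, the interaction coefficient should be near zero, with a negligible, non-significant change in R² on 1 and 63 degrees of freedom. The expected result is therefore a group advantage with approximately parallel slopes, read as higher performance in trained children with no evidence that training changes its association with switching.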